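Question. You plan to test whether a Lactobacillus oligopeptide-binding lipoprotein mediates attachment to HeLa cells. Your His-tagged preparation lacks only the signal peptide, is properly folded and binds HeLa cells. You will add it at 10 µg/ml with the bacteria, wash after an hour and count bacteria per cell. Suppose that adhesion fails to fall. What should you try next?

Model answer. Most people would blame a dead preparation, but this one is folded and binds its target.

More relevant is that the competitor is an almost complete copy of a molecule that you suspect links two surfaces. A blocker works by occupying one partner while offering nothing to the other. If it can grip both, it creates new connections while obstructing the old ones.

Here, protein bound to HeLa cells may also catch lactobacilli. The count would then reflect bridging minus competition, and a real adhesin could be rejected. Raising the dose could make matters worse.

A full-length adhesin that reattaches to bacteria can increase adhesion tenfold or more, so the next experiment is flow cytometry of the tagged protein on HeLa cells and intact bacteria separately, each with an antibody-only control. If both stain, use a predicted structure to express the substrate-binding domain alone, removing the N-terminal region first. Adjust the boundaries until bacterial binding is at background and HeLa binding remains. Then repeat the assay with fragment, full-length protein and an irrelevant protein at 0.1–10 µg/ml. A fall with the fragment alongside a rise with the full-length protein would support both bridging and a role in attachment.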